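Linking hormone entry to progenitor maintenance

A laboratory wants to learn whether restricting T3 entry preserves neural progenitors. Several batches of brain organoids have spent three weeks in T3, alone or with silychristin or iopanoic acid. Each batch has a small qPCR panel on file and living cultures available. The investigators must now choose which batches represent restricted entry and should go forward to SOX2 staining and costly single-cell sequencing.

Qualify each batch by showing that silychristin reduces the removal of T3 from its medium. Take samples a fixed 48–72 hours after a full medium change, including T3 wells that contain no organoids. The fraction removed is 1 − (T3 with organoids / T3 without organoids). Advance batches in which this falls clearly below the T3-only value while size and apoptosis remain comparable.

Selecting for low HR, KLF9 or DIO3 would undermine everything downstream. Sustained silychristin plus T3 can elevate these genes over T3 alone, so that filter could throw away properly inhibited batches. High expression is no certificate either, since blocking deiodinases also produces it.

Before attributing a phenotype to entry, measure the metabolite share 3,3′-T2 / (3,3′-T2 + 3′-T1). It should stay near the T3-only value with silychristin and climb steeply with iopanoic acid.

Only then count SOX2-positive nuclei, expecting either drug to lessen their T3-induced decline. Because support comes from one laboratory at high concentrations, establish acceptance limits in pilot cultures and acknowledge possible off-target effects.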